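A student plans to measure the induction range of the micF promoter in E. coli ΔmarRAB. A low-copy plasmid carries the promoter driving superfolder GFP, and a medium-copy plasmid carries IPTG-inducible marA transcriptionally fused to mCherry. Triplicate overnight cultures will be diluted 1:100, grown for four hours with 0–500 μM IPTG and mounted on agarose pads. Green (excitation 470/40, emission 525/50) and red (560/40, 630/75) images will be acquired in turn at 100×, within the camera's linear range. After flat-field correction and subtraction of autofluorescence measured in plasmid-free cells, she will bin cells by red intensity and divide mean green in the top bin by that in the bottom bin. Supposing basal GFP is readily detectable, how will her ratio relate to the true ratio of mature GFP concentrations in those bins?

The ratio will be accurate if corrected green intensity is proportional to mature GFP concentration in both bins. Linear detection, flat-field correction and autofluorescence subtraction deal with the main instrumental distortions, and because basal GFP is readily detectable, small subtraction errors will not dominate the denominator.

Since the cells are sorted by red intensity, it is worth asking whether mCherry could leak into the green channel. Any such signal would be greatest in the top bin and would make MarA look like a stronger activator. For that to happen, mCherry would need both to absorb the 450–490 nm excitation light and to emit in the 500–550 nm detection window. It absorbs weakly at those wavelengths, and its emission peaks near 610 nm, with essentially none below 550 nm. Any green emission from immature mCherry is faint, and it would take an enormous excess of that protein to compete with an easily measured signal from bright superfolder GFP.

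Leakage in the other direction could distort the binning, but GFP is barely excited at 540–580 nm and emits very little in the 593–668 nm window. The images are also taken in turn, so each protein is measured under its own excitation light. Crosstalk is therefore too small to alter the comparison.

Both bins contain the same fluorophore imaged with the same settings, so its brightness, the exposure time and the detector sensitivity cancel when one mean is divided by the other. The triplicate cultures will show how much the result varies between preparations.

**Her ratio should closely match the true ratio of mature GFP concentrations in the two bins, within ordinary measurement error.** A tenfold difference in corrected green intensity, for example, would mean about ten times as much mature GFP per unit volume in the top bin.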